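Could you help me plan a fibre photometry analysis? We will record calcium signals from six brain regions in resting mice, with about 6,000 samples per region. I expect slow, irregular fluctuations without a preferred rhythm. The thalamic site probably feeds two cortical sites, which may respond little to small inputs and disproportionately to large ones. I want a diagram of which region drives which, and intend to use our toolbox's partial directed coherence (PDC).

Those disproportionate responses are the reason to run partial mutual information on mixed embedding (PMIME). You might expect PDC, a linear measure, merely to overlook them. Yet in a simulated five-channel network, two quadratic links from one driver make it report many false connections despite surrogate testing, while PMIME stays close to the real wiring. Labs differ in what they find, so treat this as a risk to check in photometry.

1. Run PMIME with nearest-neighbour estimates and a maximum lag of 5 samples, or more if you expect longer delays. Every nonzero score counts as a link. Allow extra computing time.

2. Compute PDC and test it against 100 phase-shuffled surrogates at p < 0.05. A very dense map quite unlike PMIME's may point to nonlinearity, although that is not a validated diagnostic.

3. Simulate about 100 runs of a known six-channel network with your recording length and spectra. Give one driver two quadratic links, as strong as you find plausible. Repeat with all links linear.

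4. Count each method's false and missed links. Look at the linear control too, since PMIME can add an indirect link there.

5. If PDC's false links are rare in both versions, keep it for linear connections.

6. Otherwise, standardise each channel by subtracting its mean and dividing by its standard deviation, then retest with iterative amplitude-adjusted surrogates. This remedy is unproven, so adopt it only if false links become rare and true linear links survive. Success would not tell you what caused the errors.

If that retry fails, draw your diagram from PMIME. There are two exceptions: PMIME may fail your simulation too, or the nonlinear coupling may prove confined to frequency bands, which it handles poorly. In either case, report the network as unresolved.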